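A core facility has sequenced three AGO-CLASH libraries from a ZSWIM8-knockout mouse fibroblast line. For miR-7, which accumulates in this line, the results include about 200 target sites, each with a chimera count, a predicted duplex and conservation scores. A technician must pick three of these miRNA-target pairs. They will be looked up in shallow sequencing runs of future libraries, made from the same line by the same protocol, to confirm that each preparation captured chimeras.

Question 1. Most people would begin by sorting the sites by chimera count. Is that appropriate here?

Yes. The technician needs pairs that will reliably reappear when the same procedure is repeated with fewer reads. Counts combine transcript expression, AGO binding and ligation efficiency, and all three help a pair to be captured again. The existing counts therefore measure the very property that she needs.

Question 2. When would that sorting mislead, and does the knockout make this such a case?

It misleads when mammalian chimeras are searched for the sites that trigger miRNA degradation. Triggers usually depend on extensive 3′ pairing and may yield few reads, so that search calls for filtering on pairing and conservation, followed by ranking on the binding energy of the miRNA's 3′ region. The knockout and the elevated miR-7 make this dataset resemble such a search. However, these pairs will serve only to show that a library preparation worked. An ordinary target does that job perfectly well, whereas a rarely captured trigger could be absent from a good library by chance.

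Question 3. What steps should the technician follow?

She should remove PCR duplicates, keep confidently mapped chimeras, and divide each site's count by the total usable reads in its library. She should then sort by the average of that fraction and take the top three pairs that are well represented in all three libraries.

Multiplying each fraction by the planned number of usable reads gives the approximate count to expect in a shallow run. She should choose a depth that gives a few dozen reads per pair, so that sampling alone is very unlikely to produce a zero.

Chimera recovery varies among labs and batches, so she should check her choices by subsampling each existing library to that depth and by examining the next successful preparation. If all three pairs keep appearing, she can adopt them and investigate any later library in which they drop sharply.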